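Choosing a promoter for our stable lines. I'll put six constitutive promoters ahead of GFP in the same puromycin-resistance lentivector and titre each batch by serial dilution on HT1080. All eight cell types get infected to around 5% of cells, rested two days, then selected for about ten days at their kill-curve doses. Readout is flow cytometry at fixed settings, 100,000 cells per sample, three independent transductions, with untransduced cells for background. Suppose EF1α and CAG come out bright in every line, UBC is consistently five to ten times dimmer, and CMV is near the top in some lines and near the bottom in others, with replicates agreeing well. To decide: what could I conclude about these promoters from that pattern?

Lentiviral integrations follow roughly Poisson statistics, and GFP brightness depends on both copy number and expression per copy. Could extra copies explain the bright populations? At 5% infection, only about 2.5% of infected cells should carry more than one. Puromycin at kill-curve doses normally spares single-copy cells, and every construct shares the resistance cassette, so that small minority cannot plausibly produce a five- to tenfold gap. Each pool also averages over many integration sites.

The pattern therefore reflects promoter output in this vector at essentially one copy per cell. EF1α and CAG are strong across all eight cell types. UBC is consistent but five to ten times weaker. CMV depends strongly on cell type, so its performance in one line is a poor guide to another.

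For our stable lines, choose EF1α or CAG for high expression, with the shorter EF1α leaving more room for inserts. Choose UBC when we want lower expression, and reserve CMV for the lines where it tested bright.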